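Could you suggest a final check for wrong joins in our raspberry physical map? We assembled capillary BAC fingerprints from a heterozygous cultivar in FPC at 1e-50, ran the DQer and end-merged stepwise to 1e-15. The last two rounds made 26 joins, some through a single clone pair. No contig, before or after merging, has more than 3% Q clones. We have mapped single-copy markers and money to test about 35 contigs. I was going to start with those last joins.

Your ceiling of 3% Q clones is what settles the order of work. When contigs remain around 20% Q or higher after DQing, they may hide strong false joins from the initial build, which a merge audit would miss. You have no such contigs, so start with the weakest merges as you intended.

1. Order the 26 joins by overlap support, beginning with those resting on one clone pair.
2. Test markers on several clones on either side of each join.
3. Undo a merge when at least two clones anchor to one chromosome and at least two to another. Also investigate sides that map far apart on the same chromosome.
4. Where only one clone conflicts, correct its assignment or remove it, and retain the contig.
5. Confirm that any separated pieces each map to one region.

Use the remaining money on any known marker conflicts and a few random contigs. Q content has been an inconsistent guide between labs, and that sample lets you check for errors outside the merges.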